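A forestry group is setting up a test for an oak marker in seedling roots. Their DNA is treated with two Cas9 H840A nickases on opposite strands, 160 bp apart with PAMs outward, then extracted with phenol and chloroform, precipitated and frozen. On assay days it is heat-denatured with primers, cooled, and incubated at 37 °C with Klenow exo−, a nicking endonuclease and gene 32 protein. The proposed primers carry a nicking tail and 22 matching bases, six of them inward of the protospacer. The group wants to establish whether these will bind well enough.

Exponential amplification requires each primer to bind the strand made from its partner, so the answer depends on where that strand ends.

In reactions that retain Cas9, the enzyme seems to act as a barrier. The first copy stops just short of the opposite protospacer, and only the partner's inward 3′ portion can pair with it. That portion then needs its own melting temperature (Tm) above 50 °C, which six bases could never supply.

These samples, however, pass through phenol and chloroform, which strip off the protein. Nothing occupies the far site when Klenow reaches it. The nick there is also harmless, since it lies in the strand that is not being used as template. The copy therefore includes the complete partner site, and the paired length is 16 + 6 = 22 bases. Conventional primer design is appropriate, and it goes as follows.

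1. Map both nicks, and confirm that each primer's binding site lies wholly on the inward side of the nick in its template, with the primer's 3′ end pointing toward the other site.
2. Calculate a nearest-neighbor Tm for all 22 matching bases at the reaction's salt and primer concentrations. Leave out the 5′ tail, which does not match the oak DNA.
3. Confirm that the two values are similar and comfortably above 37 °C, leaving a margin because gene 32 protein weakens duplexes. Add a few matching bases if either is low.
4. Screen the complete primers, including tails, for hairpins, dimers and matches elsewhere in the genome. Check that the amplicon has no internal site for the nicking endonuclease.
5. Denature and anneal as planned, adding the proteins only after cooling.
6. Run known oak DNA alongside a no-template control, and verify the product with a probe against its middle.

If the proposed primers pass these checks, the group can use them at their present length.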